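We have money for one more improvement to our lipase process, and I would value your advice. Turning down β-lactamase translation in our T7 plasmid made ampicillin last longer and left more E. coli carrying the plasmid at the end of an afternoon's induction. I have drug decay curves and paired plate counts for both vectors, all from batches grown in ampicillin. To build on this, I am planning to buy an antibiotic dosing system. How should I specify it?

Hold the purchase until you have compared both vectors without ampicillin. Your plan assumes that longer selection produced the improvement, but making less β-lactamase may simply make carriers cheaper to run. That burden can matter even beside heavy lipase production, and the drug may be gone for most of the induction anyway.

Set up replicate flasks of each vector with and without antibiotic, both induced and uninduced. Plate at induction, at intervals of a few hours, and the next morning. Retention is the selective count divided by the plain count. Check your agar first, because the weakened marker may need 20 µg/mL ampicillin and 100 µg/mL can kill carriers.

Now compare the gain, new minus original, between the two media. A smaller gain without ampicillin supports selection and strengthens your case for dosing. Matching gains mean that your improvement gives no evidence for buying the equipment. Lower burden would be the probable cause, though still an inference.

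Replenishment could help in its own right, so try manual additions and measure lipase yield before spending.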